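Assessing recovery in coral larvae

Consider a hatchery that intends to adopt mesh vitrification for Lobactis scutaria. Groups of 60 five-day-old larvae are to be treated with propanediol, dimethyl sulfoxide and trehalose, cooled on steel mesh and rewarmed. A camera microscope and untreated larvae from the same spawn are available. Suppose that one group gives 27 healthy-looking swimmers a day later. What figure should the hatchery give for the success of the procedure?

Report swimmers recovered per larva loaded, here 0.45, together with their volume relative to untreated larvae. Calling this 45% survival assumes that every swimmer came from a different larva. Yet in this preparation a typical swimmer, despite normal form and movement, has roughly one third to one half of the normal volume. The likely explanation is that larvae break into swimming fragments, each of which enters the count. Shrinkage or shedding of damaged tissue is also possible.

Make the count 24 hours after warming, admitting only bodies of normal shape that travel in a direction. Photograph these and untreated siblings of equal age with a stage micrometer, using a shallow well with a flat meniscus. Fit ellipses to the outlines and calculate V = (4/3)πb²c, with b the semi-major and c the semi-minor axis. Compare the two histograms and their medians. Length alone understates the loss, since a body with a third of the volume remains about 70% as long.

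The volume ratio is not an overcount factor. Leave 0.45 unadjusted and print the ratio next to it.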